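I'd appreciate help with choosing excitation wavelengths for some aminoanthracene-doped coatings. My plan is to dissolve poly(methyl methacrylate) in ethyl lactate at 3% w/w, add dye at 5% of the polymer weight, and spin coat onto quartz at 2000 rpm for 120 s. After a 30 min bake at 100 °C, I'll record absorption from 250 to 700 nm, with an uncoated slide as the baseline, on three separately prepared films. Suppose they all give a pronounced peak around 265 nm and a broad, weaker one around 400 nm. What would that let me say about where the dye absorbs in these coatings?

Let's follow the dye from the solution to the detector. Spinning throws off most of the liquid, but dye and polymer leave together, so their ratio is preserved. We should get a film roughly 100 nm thick containing about 0.3 M dye. With rough absorption coefficients of 50,000 and 4,000 per molar per centimetre, we expect absorbances near 0.15 for the ultraviolet band and 0.01 for the longer one. That strong and weak pairing is what an aminoanthracene should give.

During the bake, most of the ethyl lactate leaves, and some dye could sublime or oxidise. Sublimation would lower both bands without moving them. Extensive oxidation to an aminoanthraquinone would matter more, but we would expect it to push the visible absorption towards 440–480 nm. The stated pattern fits surviving aminoanthracene, so conversion is unlikely to dominate.

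Then the beam crosses the film, and the bare slide does not subtract the polymer. Could a twentyfold excess of PMMA supply the 265 nm peak? Its ester groups absorb weakly near 215 nm, with very little left above 250 nm. At roughly 12 M in repeat units, they would need a coefficient near 1,000 to rival the dye, which is orders of magnitude too high. Residual ethyl lactate is similarly transparent. Reflection from the film could add a few thousandths of an absorbance unit, because its refractive index is close to that of quartz. That may tilt the weak band slightly, but is unlikely to create it.

We can therefore say that the dye in these coatings absorbs strongly near 265 nm and more weakly in a broad, lowest-energy band near 400 nm. Both are reasonable excitation choices. We would start around 400 nm for gentler, more selective excitation, and use 265 nm if we need more absorbed light and can tolerate faster photodamage.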